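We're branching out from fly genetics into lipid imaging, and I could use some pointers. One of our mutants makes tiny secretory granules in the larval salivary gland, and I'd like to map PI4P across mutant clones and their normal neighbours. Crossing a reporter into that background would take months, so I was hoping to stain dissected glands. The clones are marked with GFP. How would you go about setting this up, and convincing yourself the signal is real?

Staining is worth trying, and the neighbouring cells give you an ideal internal control. I'd start with purified, dye-labelled SNAP-P4C, a small PI4P probe that shows plasma membrane, Golgi and endosomes together in cultured cells. Glands are less certain, so pilot on wild type, expecting penetration to be the main obstacle.

Dissect stage-matched third instar larvae, remove the fat body and fix immediately in 4% methanol-free formaldehyde with 0.2% glutaraldehyde for 20 to 30 minutes at room temperature. Quench with 50 mM ammonium chloride. On ice, block for 45 minutes in PIPES buffer with 5% BSA and 0.5% saponin, add 150 to 500 nM probe for an hour, wash cold and postfix. Avoid Triton, Tween and methanol, which extract lipids. Native GFP should survive, though soluble GFP can leak if fixation is weak.

Co-stain for a Golgi protein such as Lava lamp to check access. Compare mutant cells with adjacent cells at the same depth, since granule maturation varies along the gland, and treat each larva as a replicate.

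I'd believe a signal that is absent without probe, is blocked by PI4P liposomes but not PI(4,5)P2 liposomes, and falls with PI4 kinase loss, such as fwd or PI4KII knockdown.

Anti-PI4P IgM is a fallback, but penetrates less readily and needs separate surface and Golgi protocols. For Golgi, omit glutaraldehyde and try 20, 50 and 100 µM digitonin for 15 to 30 minutes. Block in 5% goat serum, incubate overnight at 4°C at about 1:100, use an IgM-specific secondary and postfix. Start the reporter cross now anyway, as independent confirmation.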